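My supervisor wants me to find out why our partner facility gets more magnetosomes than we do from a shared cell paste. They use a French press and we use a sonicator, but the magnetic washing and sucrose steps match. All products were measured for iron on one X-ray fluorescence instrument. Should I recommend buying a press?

First I need to know whether they simply break fewer cells. X-ray fluorescence also sees iron inside intact bacteria, which can persist through magnets and sucrose. With magnetite making up only about 25–45% of that iron, leaving one cell in ten whole could add a quarter to nearly half to the apparent yield.

That is only an estimate, so I will request DNA-stained counts before and after disruption at both sites. I will also redisrupt and rewash each product beside a wash-only control. If their advantage disappears along with their cells, it gives us no reason to buy.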